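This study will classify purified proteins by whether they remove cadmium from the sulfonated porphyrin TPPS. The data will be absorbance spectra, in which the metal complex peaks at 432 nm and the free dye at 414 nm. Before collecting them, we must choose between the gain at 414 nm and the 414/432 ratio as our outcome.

We will use the gain at 414 nm, taken from 400–450 nm scans. Neither outcome is safe by itself, since proteins can shift the reagent's maximum and may thereby obscure dye release. Support for this shift is slight, and its magnitude is unknown.

Initial assays will contain 0.05 mg/mL protein, 2 µM TPPS, 6 µM cadmium sulfate, 50 mM HEPES–NaOH (pH 8.0) and 0.1% SDS, which can control the shift better than lower levels. Gains will be judged against water and 0.1 mg/mL lysozyme.

For every protein, we will record four spectra of 2 µM cadmium-free TPPS: alone, with the highest protein load, with SDS, and with both. A negative will be scored only if the peak retains its position and height with both present. The SDS reagent must also give a blank at 432 nm and detect a known binder.

Because SDS may unfold proteins, our main conclusions will require isothermal titration calorimetry without dye or detergent. Any protein whose checks fail will be classified by calorimetry instead.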